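It is tempting to think that a dose which moves one cell population must be enough to test another. Stripes of the guidance protein EphB1 disprove this. A standard coating repels certain embryonic neurons while others show no preference, but the latter accumulate on a heavier coating. A difference in sensitivity passes for an all-or-none difference.

**Worked case.**

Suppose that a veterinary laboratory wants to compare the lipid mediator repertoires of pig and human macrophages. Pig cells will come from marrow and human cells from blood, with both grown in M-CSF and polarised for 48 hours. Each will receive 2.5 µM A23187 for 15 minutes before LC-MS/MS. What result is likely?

One setting, proven on only one side of the comparison, will judge both, which penalises whichever side needs more stimulation. The human cells should respond, like the repelled neurons. The pig cells might look sparse, inviting a false claim that they lack certain pathways.

That remains conjecture for pigs. Its basis is that polarised mouse marrow macrophages can respond weakly to this ionophore treatment, yet make substantially more cyclooxygenase and lipoxygenase products with sterile-filtered *Staphylococcus aureus*-conditioned medium. Even the mouse findings are inconsistent between laboratories. Therefore pilot both stimuli in both species, applying conditioned medium at 1% v/v for 3 hours against uninoculated broth. If it reveals additional products, absent from a cell-free blank, use it for the comparison.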